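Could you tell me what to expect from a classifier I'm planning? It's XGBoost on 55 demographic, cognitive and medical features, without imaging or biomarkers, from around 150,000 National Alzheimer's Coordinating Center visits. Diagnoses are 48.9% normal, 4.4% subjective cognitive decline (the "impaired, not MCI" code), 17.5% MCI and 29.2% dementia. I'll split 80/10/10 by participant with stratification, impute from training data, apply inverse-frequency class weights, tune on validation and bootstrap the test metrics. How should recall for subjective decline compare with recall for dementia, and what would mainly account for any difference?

Let's start with what separates these classes besides severity. One difference is frequency, so we might suspect that subjective decline will suffer only because it is rare. But 4.4% gives us about 6,600 visits, with roughly 5,300 in training, and our weights give that class the same total weight as dementia. Weighting cannot create new participants, yet even allowing for repeat visits, we have enough to learn a distinctive pattern if one exists. Rarity should hurt precision more than weighted recall.

The labels also differ, and weighting cannot cancel that. Dementia is defined by cognitive and functional loss, which our cognitive features should capture well. "Impaired, not MCI" is a residual category, applied differently across centers, and is not a clean definition of subjective decline. Its members overlap with normal cognition on one side and MCI on the other. Upweighting them mostly moves the boundary, recovering some cases at the expense of those neighbours.

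We should therefore expect much lower recall for subjective decline, as a rough estimate 30–55% against 80–95% for dementia. Feature overlap and the heterogeneous label should account for most of the gap, with rarity secondary. Most missed cases should land in normal or MCI, and very few in dementia.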